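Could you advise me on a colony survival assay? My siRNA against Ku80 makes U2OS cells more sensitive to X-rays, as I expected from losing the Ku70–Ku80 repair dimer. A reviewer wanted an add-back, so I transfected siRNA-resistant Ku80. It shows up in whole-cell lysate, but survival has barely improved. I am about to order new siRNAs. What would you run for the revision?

Co-express Ku70 with resistant Ku80 before blaming the siRNA. These subunits stabilize each other, so Ku70 can be scarce even though you never targeted it. Your band may represent unpaired, nonfunctional protein, and its failure does not prove an off-target effect.

Give depleted cells empty vector, Ku80, Ku70 or both, and irradiate them alongside a non-targeting control. If only the pair brings survival toward control, that supports a specific, partner-dependent phenotype. Partner shortage is still a hypothesis in your cells, so also compare soluble and total Ku80 with and without added Ku70.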